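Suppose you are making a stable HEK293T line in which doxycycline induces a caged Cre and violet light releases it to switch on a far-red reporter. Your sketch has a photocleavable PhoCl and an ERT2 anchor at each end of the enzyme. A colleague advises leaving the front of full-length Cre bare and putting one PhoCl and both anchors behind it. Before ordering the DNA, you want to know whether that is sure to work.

Follow your sketch, and you can get cells that change from green to red with no detectable recombination. Nobody knows why. Will your colleague's version work? Yes, its advantage is established in these very cells. In Cre-PhoCl-ERT2-ERT2, one cut sheds both anchors. It does leak, so at high expression, expect light at best to double the dark level. Order that version, sort for low expressers before adding the reporter, and try 2 and 10 nM doxycycline. Since the light response falls along with the leak, settle on a dose that still recombines enough cells.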